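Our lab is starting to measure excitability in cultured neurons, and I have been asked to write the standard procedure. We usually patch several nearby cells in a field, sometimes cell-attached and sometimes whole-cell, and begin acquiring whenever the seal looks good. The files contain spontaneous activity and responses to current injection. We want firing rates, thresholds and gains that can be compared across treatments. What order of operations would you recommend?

A seal is itself a stimulus. Fluid from the tip and pressure on the membrane open mechanosensitive channels, producing a calcium wave that can travel hundreds of micrometers. The neurons it recruits remain unusually excitable for minutes, so immediate acquisition partly measures your own handling. This happens even with bath solution in the pipette and with resistance and capacitance unchanged.

Build your procedure around a fixed rest.

1. Use minimal approach pressure, remembering that even zero pressure can evoke a weak response.
2. Write down the time of every seal and failed attempt.
3. Collect nothing for analysis from nearby cells until 10 minutes after the latest entry. Five is the lower limit, and cell-attached recordings are included.
4. Acquire spontaneous activity before injecting current, and use the same delay for every treatment.

This timing rests on limited evidence from neighboring cells in dense cortical cultures at room temperature. Validate it by measuring a recovered cell, sealing beside it, and remeasuring after 2, 5 and 10 minutes. Examine cells that depolarized during the approach separately, because pooling dilutes the change.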